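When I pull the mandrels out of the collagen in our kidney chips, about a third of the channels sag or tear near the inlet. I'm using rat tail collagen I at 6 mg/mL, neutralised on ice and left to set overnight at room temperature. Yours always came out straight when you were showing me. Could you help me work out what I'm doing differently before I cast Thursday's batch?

My best bet is the pull itself, since your recipe is reasonable and the damage is local. Check the inlets under the microscope before and after withdrawal.

- If the gel looks intact beforehand, you're probably levering or dragging it. Tape the chip down, wet the ports, and pull straight along the channel over about 20 seconds. If collagen clings, precoat mandrels with 1% BSA.
- Existing gaps suggest bubbles or drying. Spin the collagen briefly while cold, fill slowly, and set it in a humidified box.
- Soft gel suggests uneven neutralisation. Mix thoroughly, confirm pH 7.2 to 7.4, and add an hour at 37°C before pulling.

Try a few spare chips before Thursday, using straight, burr-free mandrels. If they still sag, try 7 mg/mL or a fresh collagen lot.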